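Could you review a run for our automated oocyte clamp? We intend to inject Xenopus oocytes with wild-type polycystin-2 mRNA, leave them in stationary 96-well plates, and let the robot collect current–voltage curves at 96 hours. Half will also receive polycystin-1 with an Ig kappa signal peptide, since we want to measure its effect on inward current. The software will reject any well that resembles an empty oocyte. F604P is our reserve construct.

At 96 hours, your software risks rejecting a working channel. In shaken oocytes, wild-type polycystin-2 looks silent through days 3–5 and gives current on day 7. That timing is established with shaking, so it would need checking in stationary plates. I would arrange the run this way.

1. Inject 90 ng of wild-type mRNA per cell, with or without polycystin-1, and make extras.
2. Add water controls and cells receiving wild type with dominant-negative D643K at a 1:1 mRNA ratio.
3. Shake everything continuously in dishes for seven days, then load the plates.
4. Program 400 ms pulses from a −50 mV hold, spanning −100 to +100 mV every 20 mV. Perfuse buffered 100 mM NaCl with no calcium added.
5. Accept end-of-pulse current that exceeds the water wells and is suppressed by D643K.

Leave F604P in the freezer. At its customary lower dose, it loses inward current with polycystin-1, whereas wild type gains it. Switch off the automatic rejection and book the robot for day 7.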